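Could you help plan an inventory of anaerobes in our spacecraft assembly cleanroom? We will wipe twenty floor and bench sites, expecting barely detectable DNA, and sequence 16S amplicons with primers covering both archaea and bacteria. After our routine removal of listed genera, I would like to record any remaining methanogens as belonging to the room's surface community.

Build the inventory around matched blanks. Methanogens occur in extraction blanks from sparse subsurface material, and your wipes could face the same problem. Unlisted genera survive your filter whether or not they were ever on a bench.

Sequence extraction blanks, no-template reactions and unused wipes opened on site, even without visible product, using your samples' reagent lots and primers. Compare exact variants and counts before removing anything. Mark origin as unresolved wherever blanks show similar representation or matching controls are missing. Attribute a methanogen provisionally to the surfaces only if it recurs there and is absent from all controls.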